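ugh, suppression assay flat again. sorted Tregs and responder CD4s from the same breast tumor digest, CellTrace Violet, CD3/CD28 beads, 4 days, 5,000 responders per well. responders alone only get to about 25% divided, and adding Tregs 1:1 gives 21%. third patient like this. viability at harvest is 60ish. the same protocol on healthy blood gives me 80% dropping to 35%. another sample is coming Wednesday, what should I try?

On Wednesday, put the tumor Tregs on healthy blood responders. Your tumor responders are the likeliest problem: they often divide poorly and die in culture, and 25% divided leaves little room to see suppression. These runs don't yet tell you that the Tregs are inactive.

Thaw a donor you know works on Tuesday and rest the cells overnight. Keep 5,000 responders per round-bottom well and your usual bead ratio. Run them alone, with tumor Tregs at 1:1, and with healthy Tregs as the positive control. Add unstimulated responders and a 1:1 well with tumor conventional cells to control for crowding. Duplicates need only 10,000 tumor Tregs, and any extras can go to 1:2 and 1:4. Label the added cells with CellTrace Far Red so that they can't be mistaken for divided responders.

If tumor Tregs suppress the healthy responders, you have your assay. If only the healthy Tregs do, the next suspect is damage from digestion and sorting. Keep the digest to about 30 minutes, use a 100 micron nozzle, collect into serum-rich medium, and check Treg viability separately at harvest. Putting some healthy PBMCs through the same digest and sort will show whether handling alone does it.

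The other possibility is activated conventional cells in the Treg gate, since they too can be CD25-positive and CD127-low in tumors. Take only the brightest CD25 cells and stain a little leftover digest for FOXP3 with the sort panel. I'd want at least 80% FOXP3-positive within that gate. Sort tumor conventional cells as CD25-negative, whether for responders or the crowding control, because CD25+CD127+ cells in breast tumors can be Treg-like, though whether they suppress is uncertain.

If you need autologous responders, use the patient's blood. If they must come from the tumor, rest them overnight in low-dose IL-2, wash it out, and try 1 to 2 micromolar dye with a day 5 readout. Keep IL-2 out of the assay itself, since it can mask suppression. Finally, reanalyze the three old runs by division index on live responders, which can pick up slowing that percent divided misses.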